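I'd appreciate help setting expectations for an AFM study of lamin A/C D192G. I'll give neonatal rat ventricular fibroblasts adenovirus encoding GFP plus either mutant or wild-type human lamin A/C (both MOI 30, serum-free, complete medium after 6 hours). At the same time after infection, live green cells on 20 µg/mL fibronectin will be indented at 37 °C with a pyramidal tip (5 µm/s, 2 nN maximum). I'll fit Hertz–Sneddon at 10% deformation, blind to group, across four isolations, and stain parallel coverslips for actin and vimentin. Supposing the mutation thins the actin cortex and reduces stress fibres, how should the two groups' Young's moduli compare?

The straightforward expectation is that D192G cells will be softer. At about 10% deformation, the tip mainly senses the actin cortex and underlying stress fibres. A thinner cortex and fewer tensioned fibres mean less force for a given indentation, and therefore a lower fitted modulus.

Adenoviral infection can itself alter spreading and the cytoskeleton, so could it obscure that difference? It would have to affect one group more than the other, or disrupt actin so severely that the mutation had nothing left to weaken. Both groups receive the same MOI, GFP, serum-free interval and time to measurement, and you select transduced cells in each. MOI 30 is also a moderate dose, unlikely to collapse the cytoskeleton. Infection may shift both groups relative to uninfected fibroblasts, but your wild-type control accounts for that shared shift.

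The expectation therefore holds. Individual cells will probably overlap considerably, so compare the groups within each of your four isolations, and expect a lower Young's modulus in D192G cells than in wild-type cells.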